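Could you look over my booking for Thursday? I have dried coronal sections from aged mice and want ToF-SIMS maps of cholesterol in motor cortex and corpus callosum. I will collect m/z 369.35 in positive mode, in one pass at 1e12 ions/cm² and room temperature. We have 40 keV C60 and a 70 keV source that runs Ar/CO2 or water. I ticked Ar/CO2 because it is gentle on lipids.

Book water clusters, at about 20,000 molecules each, because you need grey matter. Gentleness does not guarantee counts, which also depend on how much material is ejected and ionised. Under your conditions, C60 gives more m/z 369 than Ar/CO2 despite fragmenting more. Ar/CO2 can nearly lose cortex, and so can C60, whose performance differs between labs. Evidence is limited, so first try the beams on spare tissue at matched dose, comparing counts / (dose × area) in both regions. Rankings shift with polarity and sample, with water winning in negative mode and on pure films.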